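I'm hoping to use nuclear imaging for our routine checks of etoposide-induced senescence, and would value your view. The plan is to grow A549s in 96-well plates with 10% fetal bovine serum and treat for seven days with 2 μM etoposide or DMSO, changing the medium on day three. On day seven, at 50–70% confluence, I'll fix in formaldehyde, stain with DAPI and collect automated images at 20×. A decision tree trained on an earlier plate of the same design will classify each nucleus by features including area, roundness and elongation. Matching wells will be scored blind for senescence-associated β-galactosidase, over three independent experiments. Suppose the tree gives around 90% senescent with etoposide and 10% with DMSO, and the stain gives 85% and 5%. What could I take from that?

The first consideration is whether the culture conditions could imitate or hide senescence. Crowding can shrink nuclei and induce β-galactosidase, as can exhausted medium in the latter case. It would take packed or starved wells to matter, however, and these finish at 50–70% confluence in 10% serum with a medium change. Local dense patches might cause a few errors, but not an 80-point separation, and the control staining of 5% argues against much background.

The handling steps come next. DMSO at usual vehicle concentrations does little to A549 nuclei and is present in both arms. Plastic encourages spreading, formaldehyde can shrink nuclei slightly, and DAPI brightness can shift their outlines, but the training plate shared these effects. Medium changes and washes remove dying and mitotic cells, so the percentages describe attached survivors, as they do for the stain.

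Etoposide itself also causes G2 arrest and polyploidy, which enlarge nuclei whether or not the arrest lasts. That would be a serious ambiguity after a day. After seven days, with 85% of cells positive for a separate lysosomal marker, senescence is much the likeliest reading.

The result would therefore support nuclear imaging as a routine check of etoposide-induced senescence in A549s under this protocol. Both methods show an 80-point increase, with the tree reading about five points higher, so 10% in controls is best treated as its baseline. Matching wells establish agreement for populations rather than individual cells, and other lines or inducers would need their own validation.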